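A hasty reader, seeing skin damage worsen after "macrophage depletion", would conclude that macrophages protect infected skin. Yet another population, distinguished by the protein Ly6G, shares several macrophage markers and can be removed along with them. An intervention aimed through a marker acts on all its bearers, including those nobody thought to look for.

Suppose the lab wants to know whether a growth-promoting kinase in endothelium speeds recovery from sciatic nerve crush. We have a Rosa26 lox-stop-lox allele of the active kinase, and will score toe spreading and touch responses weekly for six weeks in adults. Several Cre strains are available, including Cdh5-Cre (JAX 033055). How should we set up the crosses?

Cre will select our targets much as macrophage markers do in skin, and endothelium will get the credit for whatever those targets do. With JAX 033055, they include nearly all sensory neurons of the dorsal root and nodose ganglia, although sympathetic stellate neurons escape. The kinase could therefore act inside the injured neurons and mimic a vascular benefit.

Unlike a surface marker, recombination records the past, here probably a passing embryonic burst of Cdh5 activity. Look for the recombined allele's product, since absence of Cdh5 in adult neurons proves nothing.

1. Make the main cross with Tie2-Cre (JAX 008863), which spares dorsal root neurons but also targets blood lineages.
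2. Stain lumbar ganglia from several uninjured adults for the transgene product, NeuN and CD31, and count positive neurons.
3. If you also use Cdh5-Cre, keep the allele identical and confirm endothelial activity with both drivers.
4. If recovery improves only where neurons are recombined, report them as implicated, without excluding a vascular contribution.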